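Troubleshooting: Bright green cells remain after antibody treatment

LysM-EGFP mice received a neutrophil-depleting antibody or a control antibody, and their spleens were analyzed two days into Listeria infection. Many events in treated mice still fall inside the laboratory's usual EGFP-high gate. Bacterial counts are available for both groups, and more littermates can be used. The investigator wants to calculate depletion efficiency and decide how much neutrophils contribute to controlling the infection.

Declaring the depletion a failure could mean mistaking monocytes for surviving neutrophils. In established splenic Listeria infection, the two have largely overlapping EGFP histograms. A gate inherited from healthy mice therefore cannot measure neutrophil loss or tell you which cells explain the bacterial counts.

1. Run uninfected mice and both infected groups at identical cytometer settings, matching the original tissue, dose and day. Evidence for convergence is limited, so measure its extent under your conditions.

2. Identify cells without EGFP, which is the step that matters most. Among CD11b-positive cells, neutrophils are Ly6G-positive and Ly6C-intermediate, while inflammatory monocytes are Ly6G-negative and Ly6C-high. Depleting antibody can mask Ly6G, so also look for survivors by intermediate Ly6C and high side scatter.

3. In each undepleted mouse, divide the neutrophil median EGFP by the monocyte median. Expect a severalfold ratio at rest and a value nearer one after infection.

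4. Bin both histograms identically, scale each to sum to one, and add the smaller value in every bin. For equally common populations, half this overlap is the lowest error that any brightness rule can achieve.

5. Confirm that uninfected controls separate and that surface markers still resolve the infected populations. If both hold, merged peaks probably reflect biology. Compare each population with its own baseline. Brighter monocytes would inflate the apparent number of survivors, while dimmer neutrophils would escape the gate.

6. Recalculate efficiency as one minus the ratio of marker-defined neutrophils per spleen in treated mice to those in infected mice given control antibody. Repeat for monocytes to check selectivity.

7. Attribute a change in bacterial burden to neutrophil loss only if depletion was both effective and selective. Where overlap is substantial, report older files that identify cells only by EGFP as counts of myelomonocytic cells.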